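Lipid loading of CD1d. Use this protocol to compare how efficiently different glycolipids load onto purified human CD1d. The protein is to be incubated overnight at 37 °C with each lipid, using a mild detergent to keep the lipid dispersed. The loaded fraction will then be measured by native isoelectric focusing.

A melting temperature belongs to the sample and conditions in which it was measured. For example, a scaffolded ancestral SARS-CoV-2 receptor-binding domain listed at about 49 °C melts at about 37 °C in 0.75% CHAPS. Whether CHAPS causes this is an open question, and CD1d needs its own test.

1. Put one CD1d batch into loading buffer with and without detergent. Laboratories have seen both stabilisation and destabilisation by detergents, so neither can be assumed.
2. Follow tryptophan fluorescence from 20 to 95 °C in a shared run, which removes differences of method. With Triton X-100, use scanning calorimetry, because this detergent fluoresces.
3. Mark where the detergent curve starts to turn, and choose a temperature below it. Protein that unfolds overnight could make a good lipid seem to load poorly.
4. If detergent lowers the curve inconveniently far, try less, provided the lipid stays dispersed, and measure again.
5. Compare incubated protein with a −70 °C aliquot using a conformation-sensitive antibody, since clear solutions can contain inactive protein. Go colder if binding falls, and otherwise load every lipid at that temperature.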